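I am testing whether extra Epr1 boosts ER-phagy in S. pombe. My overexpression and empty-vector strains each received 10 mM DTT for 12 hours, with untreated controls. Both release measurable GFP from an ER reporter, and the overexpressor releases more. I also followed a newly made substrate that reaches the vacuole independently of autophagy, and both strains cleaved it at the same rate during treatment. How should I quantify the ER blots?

Both strains received the same DTT exposure and cleaved your control substrate equally during it. That makes the ordinary cleavage ratio appropriate.

DTT does deserve a second look, because it can slow the vacuolar proteases that liberate GFP. If you were setting it against nitrogen starvation, it might appear the weaker inducer despite capturing more ER. You would then count cargo-containing autophagosomes in a fusion-defective background. Here, whatever slowing occurs is shared by the two strains, and enough activity remains to give measurable bands. Unequal digestion therefore does not explain their difference.

Measure both bands within the detector's linear range, correcting for background. Express free GFP as a proportion of free plus intact reporter, and take away the corresponding strain's untreated proportion. Compare those increases across independent cultures. Show the untreated values too, since overexpression could raise basal turnover.

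A reproducibly greater increase supports the conclusion that extra Epr1 enhances ER-phagy under DTT. Present it as a relative difference between strains, because the proportion cleaved may fall below the proportion delivered.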